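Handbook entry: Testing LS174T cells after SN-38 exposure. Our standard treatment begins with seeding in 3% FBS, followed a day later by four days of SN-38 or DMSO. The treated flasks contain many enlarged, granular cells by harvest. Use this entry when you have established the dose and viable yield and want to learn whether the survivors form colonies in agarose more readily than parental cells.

1. Seed additional DMSO and SN-38 flasks in 10% FBS. Five days in 3% can almost abolish parental colony formation, and serum-rich agarose does not reliably restore it. The standard pair alone could therefore exaggerate a gain.
2. Keep the 3% DMSO flask, and match timing within pairs. Comparing survivors only with full-serum cells could conceal the drug's effect.
3. Pilot both untreated precultures to choose a density and check our stock, because the evidence for suppression is only qualitative.
4. Harvest into 10% FBS and count three times. Keep the large cells, since they may form the most colonies.
5. Plate triplicates of 5,000 viable cells in 100 µL of 0.35% low-melting agarose over 50 µL of 1% agarose in 96-well plates. Use 10% FBS in both layers so that assay conditions are identical.
6. Score at 10 to 20 days, starting with the 10% DMSO wells, whose growth shows that the assay worked.
7. Divide colonies by viable cells plated, and subtract DMSO from SN-38 at each serum level, because ratios mislead near zero. Survivors that exceed only the 3% control may simply have kept or recovered an existing ability.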